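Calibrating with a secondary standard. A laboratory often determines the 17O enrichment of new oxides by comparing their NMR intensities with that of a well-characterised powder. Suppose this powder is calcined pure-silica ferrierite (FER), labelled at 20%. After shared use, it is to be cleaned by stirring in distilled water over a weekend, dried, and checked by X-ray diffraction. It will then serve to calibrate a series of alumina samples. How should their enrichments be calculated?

Each result equals the standard's enrichment multiplied by the ratio of sample signal to standard signal, both taken per mole of oxygen. If the standard holds less label than assumed, every alumina result is too high by the same factor.

Washing invites this error. Pure-silica FER, although hydrophobic, takes oxygen from room-temperature water into its framework. Exchange runs both ways, and ordinary water does remove label from the CHA framework, so a loss should be expected from FER too. Its size is not established, which rules out a fixed correction. Diffraction and 29Si NMR report damage and cannot certify isotope content.

The first thing to try is keeping the standard dry. Where cleaning is needed, divide a small portion, wash one half in ordinary water, and leave the other unwetted. Dry them identically and compare 17O intensities per unit mass. A decrease exceeding measurement scatter means lost label.

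Recalibrate any washed powder, once dried, by short-flip-angle 17O magic-angle-spinning NMR against an independent standard, and use that figure in place of 20%.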